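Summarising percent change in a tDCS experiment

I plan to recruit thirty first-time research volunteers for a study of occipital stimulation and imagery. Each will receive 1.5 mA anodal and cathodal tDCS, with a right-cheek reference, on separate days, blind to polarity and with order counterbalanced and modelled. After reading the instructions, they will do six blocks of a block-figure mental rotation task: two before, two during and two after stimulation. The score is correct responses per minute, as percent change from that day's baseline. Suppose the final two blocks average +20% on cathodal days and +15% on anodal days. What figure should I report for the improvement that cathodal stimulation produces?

The 20% compares late performance with early performance, so it includes everything that changes during a session. It measures the effect of stimulation only if scores would otherwise have stayed flat.

That is unlikely here. Mental rotation improves markedly with practice, as people learn the figures, the response keys and better strategies. These volunteers are new to testing and go straight from the instructions into the baseline blocks, which therefore fall on the steepest part of the learning curve. To explain the whole rise, practice would only need to take someone from, say, 10 to 12 correct responses per minute. Gains of roughly that size over six blocks are entirely plausible, and probably exceed any effect of a single tDCS session. Counterbalancing and modelling order distribute practice fairly between polarities, but do not remove it from either one's change from baseline.

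Subtracting the conditions does cancel the shared practice gain, leaving 5 percentage points. However, anodal stimulation is an active treatment and cannot be assumed to do nothing. If unstimulated performance would have risen by 15%, the cathodal benefit is 5 points. If it would have risen by 20%, cathodal stimulation did nothing and anodal stimulation impaired performance. If by 25%, both impaired it. The design cannot distinguish these cases.

No figure for the improvement produced by cathodal stimulation can be reported from this design, and most of the 20% is probably practice. The supportable statement is that scores rose by 20% on cathodal days and 15% on anodal days, a polarity difference of 5 percentage points, given with its paired confidence interval. Since recruitment has not begun, the remedy is to add a counterbalanced sham day and report cathodal minus sham, ideally with training beforehand to flatten the learning curve.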